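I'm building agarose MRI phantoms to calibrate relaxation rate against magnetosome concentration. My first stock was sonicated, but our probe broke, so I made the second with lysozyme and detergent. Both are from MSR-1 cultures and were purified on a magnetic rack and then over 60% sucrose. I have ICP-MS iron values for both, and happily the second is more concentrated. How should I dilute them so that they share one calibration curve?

Hold off on diluting, because the second stock may look richer through poorer lysis. Whole bacteria can pass both purification steps, and perhaps only 25–45% of their iron is magnetite. That would distort your concentration axis.

1. Most importantly, find the unlysed fraction, u, by counting saved pre-lysis and post-lysis samples with a permeant DNA stain. Without those samples, rely on steps 3 and 4.

2. Estimate the overstatement factor as 1 + k × u / [f × (1 − u)], taking the magnetite share f as 0.25–0.45 and the cell-to-magnetosome recovery ratio k as 0–1. At equal recovery, 90% lysis makes iron read about 25–45% high. This is only a calculated range, so don't use it to set dilutions.

3. Examine both stocks for cells across many wide electron microscopy fields.

4. Thoroughly disrupt and rewash a sample beside a wash-only control. Losing additional iron along with the cells suggests carryover.

5. If cells are present, borrow a sonicator or homogenizer, reprocess, and repurify.

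Once both stocks are cell-free, repeat ICP-MS, dilute to matching iron, and confirm that their slopes agree before pooling the curves.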